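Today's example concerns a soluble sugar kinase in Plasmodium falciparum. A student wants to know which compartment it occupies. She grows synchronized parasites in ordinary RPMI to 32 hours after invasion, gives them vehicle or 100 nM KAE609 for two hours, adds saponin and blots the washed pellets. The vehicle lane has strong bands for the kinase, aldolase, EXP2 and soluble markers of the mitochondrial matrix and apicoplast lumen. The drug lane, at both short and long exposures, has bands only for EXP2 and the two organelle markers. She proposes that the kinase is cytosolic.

Before we agree, recall when this kind of blot misleads us. KAE609 inhibits PfATP4, cholesterol builds up in the parasite plasma membrane, and saponin can then let the cytosol out. Proteins do not all leave equally easily, however. At 100 nM, aldolase can be gone while part of another cytosolic enzyme lingers, and that remnant looks like an organellar pool. Anyone who wants to interpret a surviving band needs a sample treated with 1 µM for two hours.

Now look at her drug lane. There is no surviving kinase band. Too little drug leaves extra protein in the pellet, so it cannot explain a protein's disappearance. Her dose was sufficient for this enzyme, and she can read the blot in the usual way. Let us do that together.

First, inspect the vehicle lane. Kinase and aldolase are both present, so saponin alone did not empty the parasites.

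Second, inspect aldolase after treatment. Its loss shows that these trophozoites responded and that this bottle of saponin works.

Third, confirm that equal parasite equivalents were loaded, and use EXP2 to verify that the treated pellet was recovered.

Fourth, check the soluble organelle markers, because EXP2 tells us nothing about whether organelles burst. Both markers stayed, so rupture of the mitochondrion or apicoplast does not account for the missing kinase.

Fifth, divide the kinase signal by the EXP2 signal in each lane, and divide the treated ratio by the vehicle ratio. That gives retention, which here lies below the detection limit.

Finally, write down the conclusion that complete release supports a cytosolic location. As with any blot, a pool too faint for the antibody to detect remains possible. She has no reason to repeat the experiment with more drug, and her proposal stands.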